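A runny, neutral solution of diacetylene peptides can polymerise under light better than one acidified to encourage gelling. The reaction probably needs a particular packing, which stronger assembly doesn't guarantee. Conditions that bring molecules together most forcefully can thus leave them working less well.

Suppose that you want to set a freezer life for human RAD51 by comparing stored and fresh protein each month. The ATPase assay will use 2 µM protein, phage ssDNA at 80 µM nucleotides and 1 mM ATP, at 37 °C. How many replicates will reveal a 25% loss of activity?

Replication assumes that the assay preserves the difference, and overdriven assembly may not. Like the acid, DNA at 40 nucleotides per protomer goes too far. It slows fresh RAD51, and if aged protein slows less, you will overestimate freezer life.

Because RAD51 activity crests and then drops with added ssDNA, even a variant's nearly twofold deficit can vanish. Settle the ratio first.

1. Titrate both samples from 0 to 30 nucleotides per protomer, sampling closely around three.
2. If the stored sample's peak moves right, verify its concentration and assay binding.
3. Compare rates at the fresh protein's peak, expected near 6 µM nucleotides.
4. Calculate the replicates needed from the scatter there.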